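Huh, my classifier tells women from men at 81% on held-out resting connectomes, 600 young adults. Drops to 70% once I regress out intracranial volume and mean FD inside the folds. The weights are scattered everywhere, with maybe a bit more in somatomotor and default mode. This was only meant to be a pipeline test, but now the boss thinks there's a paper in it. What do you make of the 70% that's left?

My bet is that it's a mixture of real sex-related differences and anatomy your regression didn't remove. Both accuracies are in the usual range, and scattered weights are typical. The drop doesn't mean that size and motion explain exactly eleven points, though. Intracranial volume is so strongly tied to sex that regressing it out also removes real signal.

The likeliest leftover confound is still head size, which affects partial voluming, registration and distances between parcels in ways a linear term can miss. The quickest test is to match women and men closely on volume and FD, then compare accuracy against random, sex-balanced subsets of the same size. You may keep only a third of the sample, so that comparison matters. If matched accuracy stays near 70%, size and average displacement become poor explanations. If it falls towards 50% while the random subsets hold up, they were doing much of the work.

Motion could still contribute, because jitter, slow fluctuations and rare jerks can give the same mean FD. The sexes may differ in that pattern, though the effect on accuracy is uncertain. Summarise each FD trace by its size, spread, skewness, frequency balance and persistence (Hurst index), and compare these by sex. Then regress out about five principal components of those features inside the folds, adding more if the features still predict residual connectivity. Report both accuracies.

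Next comes physiology, since breathing patterns and haematocrit differ by sex and affect BOLD. Rerun with and without global signal regression, and add respiratory measures if you have them. If the sample includes twins or siblings, as HCP does, keep families within one fold. Also report balanced accuracy, with a permutation test of the whole pipeline.

I wouldn't interpret the somatomotor and default mode weights yet. Raw weights partly serve to cancel noise, and big networks collect more simply by having more edges. Apply the Haufe transform, average per edge within networks, and check stability across resamples.

I'd tell your boss that the pipeline works, but that classifying sex from connectomes has been done many times, so 70% alone is a thin paper. Showing how much survives size, motion and physiology controls, and then transfers to an independent dataset, could be a useful one. Give the matching, motion and signal checks a week, and pursue it if the result holds and you can get a second cohort.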